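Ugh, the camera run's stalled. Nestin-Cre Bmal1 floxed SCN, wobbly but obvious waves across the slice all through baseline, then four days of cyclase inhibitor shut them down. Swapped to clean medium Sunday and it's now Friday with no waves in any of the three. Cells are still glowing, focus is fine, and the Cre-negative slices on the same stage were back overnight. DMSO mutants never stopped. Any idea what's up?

My best bet is that they need a second medium change. After days in a cyclase inhibitor like MDL-12,330A, Bmal1 null SCN often stays flat after one swap and restarts after another. Your mutants' waves probably rely heavily on cAMP-dependent coupling, while Cre-negative cells have intact clocks and can restart at once. A conditional knockout or a different inhibitor may not behave the same way, but it's easy to test today.

Before touching anything, pull traces from 20 to 30 cells per slice in the movies you already have. Nestin-Cre can leave some SCN cells with Bmal1, so there may still be oscillators in there. I'd consider these causes, in order:

- One swap may not have been enough, either because drug lingers or because the network needs another kick from fresh medium. Move the inserts to new dishes with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin, seal, and record for at least a week. Do the same to the DMSO mutants and Cre-negative slices. Look for repeated waves, as wobbly as at baseline, rather than one peak after the change.
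- The network may have lost synchrony or stalled. Cells cycling out of phase would point to this. If that week brings nothing, pulse two slices with 10 µM forskolin for 30 to 60 minutes, wash, and keep the third as a vehicle comparison. Look for repeated waves, since one flash only shows that they can respond.
- Four days of treatment may have damaged the mutants, as glowing cells don't guarantee working connections. Compare cell numbers with baseline. If forskolin does nothing, try 1 µM VIP, then finish with propidium iodide staining alongside the DMSO mutants. Damage calls for a lower dose or shorter exposure.

Keep recording, and save a reference image before moving the dishes so you can find the same cells again. Next run, plan two washouts three to seven days apart, since extra rinses on the first day may not replace the second. If recovery is still poor, try 48 hours at the lowest dose that stops the waves. If healthy mutants still stay flat, repeat with a different inhibitor, such as SQ22536 if you used MDL, because lasting loss of coordination could be a real phenotype.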